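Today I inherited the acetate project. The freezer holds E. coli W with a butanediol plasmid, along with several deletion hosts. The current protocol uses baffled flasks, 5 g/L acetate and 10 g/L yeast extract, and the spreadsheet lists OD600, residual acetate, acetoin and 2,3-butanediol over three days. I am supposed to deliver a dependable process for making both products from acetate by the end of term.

What worries me is that the flasks contain twice as much extract as acetate. They might make almost as much product with the acetate left out. I need that control, but if the difference is near zero, I will still have no process. The medium itself has to change.

I will begin with well-buffered minerals, trace metals, 5 g/L acetate and 0.88 g/L aspartate, added once. My vitamins, in mg/L, will be thiamine 4.5, nicotinic acid 7.5, pantothenate 6.8, pyridoxine 1.75, riboflavin 0.53, biotin 0.075 and folate 0.05.

I should also search the freezer for an ldhA adhE double deletion. Those fermentation genes sound irrelevant in shaken flasks, yet losing them can help aerobically too.

Washed cells will go in at OD600 0.5 and grow at 30°C. Since the aspartate requirement varies by strain, I will try zero, half, full and double doses, each with and without acetate. My yield is the paired difference in summed products divided by acetate consumed, and roughly 0.05 g/g would be reasonable. I will keep the lowest dose that preserves net production.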